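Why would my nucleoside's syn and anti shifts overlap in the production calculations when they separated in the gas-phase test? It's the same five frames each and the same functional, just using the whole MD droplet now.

The droplet has probably added solvent noise. Each frame freezes one arrangement of hydrogen bonds, and five frames can't average that away, so the syn/anti difference gets buried.

This doesn't happen in every system, so check by subtracting each frame's gas-phase shifts from its droplet shifts. Widely scattered corrections indicate noise, while consistent ones that close the gap suggest that water really reduces the difference.

If it's noise, rerun the bare frames in continuum water and compare those. Absolute NH and OH shifts will be poorer, but errors shared by both conformers cancel. If you need those protons, or hydrogen bonding differs between conformers, use 50 to 100 independent frames per conformer, keeping waters within about 3.5 Å quantum mechanical and the rest as point charges, then compare means and standard errors. Either way, concentrate on H2′ and C2′. Should the converged shifts still overlap, measure the NOE from H1′ to H8 or H6, which is strong for syn.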